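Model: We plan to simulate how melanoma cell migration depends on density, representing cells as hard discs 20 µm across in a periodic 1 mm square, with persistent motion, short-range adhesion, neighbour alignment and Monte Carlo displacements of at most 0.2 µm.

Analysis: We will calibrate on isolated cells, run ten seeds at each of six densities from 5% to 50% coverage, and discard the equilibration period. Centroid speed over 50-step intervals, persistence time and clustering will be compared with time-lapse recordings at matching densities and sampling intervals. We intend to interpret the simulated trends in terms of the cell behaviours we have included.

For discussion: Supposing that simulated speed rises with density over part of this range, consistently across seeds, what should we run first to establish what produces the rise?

Our cells can travel at most 10 µm in 50 steps, and centroid speed over that interval measures net displacement. It can therefore rise because more moves succeed or because successive moves point the same way. Alignment could do both, since neighbours heading together collide less and average out each other's directional noise.

We do have to consider the clock, because Monte Carlo moves have no inherent duration, and calibrating on isolated cells does not guarantee the same timing in a crowd. We go from about 160 to 1,600 cells. If a step meant one attempted move in the whole box, each cell would get fewer turns at high density, but that would lower speed. Retrying blocked moves would hide some of the slowing from crowding, and so could exaggerate a rise produced by something else.

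Could the discs alone produce one? If overlaps were resolved by pushing cells apart, crowding would add displacement. With hard discs, though, overlapping moves are simply rejected. Our largest move is only 1% of a diameter, so cells cannot hop past each other, and 50% coverage is well below jamming. We should expect exclusion by itself to slow them down.

Adhesion could briefly add motion as clusters draw together, but we discard equilibration, and afterwards it should mostly restrain movement. It might still help indirectly by keeping neighbours together long enough to align. The periodic box could strengthen that order if a flock spans it, although this would affect the size of an alignment effect more than its origin. Consistency across ten seeds makes chance an unlikely explanation.

So we should first rerun the same densities and seeds with alignment switched off and everything else unchanged, making sure a step means one attempt per cell, with rejections counted as elapsed time. We can be fairly confident that the rise will disappear, which would show that it requires alignment in our model. If it survives, the remaining curve will tell us how much is left to explain.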